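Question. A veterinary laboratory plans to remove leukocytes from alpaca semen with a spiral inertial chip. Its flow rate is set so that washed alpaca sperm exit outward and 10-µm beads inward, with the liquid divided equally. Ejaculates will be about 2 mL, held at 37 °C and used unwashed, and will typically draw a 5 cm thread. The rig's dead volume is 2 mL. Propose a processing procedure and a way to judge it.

Model answer. The device was calibrated on cells in buffer, but will receive them in a cohesive biological fluid. It is tempting to dilute and calculate that the viscosity is now negligible. That calculation describes an average, however, and misses any material that stays intact and becomes concentrated locally inside the channel.

In viscous human semen, 50-fold dilution still lets most leukocyte-sized beads stray into the sperm outlet, although sperm focus normally. The cause is probably gel gathering at the inner wall. Alpaca semen differs in composition, so its long thread is only grounds for suspecting the same behaviour. If it occurs, judging by sperm yield would approve a contaminated product, while judging by first-pass purity might condemn a usable method.

With human samples, the first one or two passes mainly condition the fluid, and later passes purify it. The laboratory should test for that sequence. Dilute 1 mL to 50 mL, add fluorescent 10-µm beads, and leave the flow rate unchanged. Run four passes, reloading the outer output and discarding the inner, to finish at about 3 mL, above the dead volume. Count sperm and beads and image the streams at every pass, alongside a washed control. If conditioning is occurring, the fraction of beads retained per pass should fall as their stream returns to the inner wall. If it never returns, dilute further or prewash. Fix the number of passes only after confirming the removal of real alpaca leukocytes.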